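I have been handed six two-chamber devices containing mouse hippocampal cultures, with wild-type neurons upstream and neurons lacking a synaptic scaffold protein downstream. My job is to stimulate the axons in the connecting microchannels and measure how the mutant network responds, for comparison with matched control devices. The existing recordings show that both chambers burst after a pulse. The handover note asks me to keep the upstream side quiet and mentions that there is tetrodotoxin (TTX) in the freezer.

What exactly do I need to switch off? Spikes run backward from the stimulation site and recruit the upstream network through its synapses. I need to stop that recruitment while keeping the axons able to fire.

TTX blocks the very sodium channels my pulses rely on. Even with a counterflow, I could lose something like 90% of the responses, probably because it creeps along the crowded channels. Downstream spontaneous firing would look fine, and I might blame the mutation. I will therefore use CPP and CNQX upstream, starting at 50 µM each. They block NMDA and AMPA/kainate receptors, so a little in the channels will leave conduction intact.

First I will record spontaneous activity and responses to 200 biphasic pulses at ±800 mV, 260 µs per phase, one every 3 seconds. I will repeat this after a sham medium exchange, then after adding the antagonists, discarding 20 minutes after each handling step.

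The downstream surface must stand about 2 mm higher. Density × gravity × height difference gives around 20 Pa. I will measure heights, since volumes mislead when wells differ in shape.

My deciding check is the spike count per electrode, 10–300 ms after each pulse, in both chambers. I want upstream responses gone and downstream counts near baseline. If the latter sink, I will look for antagonist leakage. I will also inspect leftover upstream firing, since intrinsic and antidromic spikes survive, and other transmitters could sustain activity.

The downstream peak may come somewhat earlier, and large spontaneous bursts may become a little weaker and more frequent, so I will analyze them apart from small ones. My counts include recurrent activity. Any monosynaptic claim will need early, time-locked spikes that vanish under downstream receptor blockade.

This approach rests on limited evidence, with seepage never measured directly, so I will try one control device before committing the mutants.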